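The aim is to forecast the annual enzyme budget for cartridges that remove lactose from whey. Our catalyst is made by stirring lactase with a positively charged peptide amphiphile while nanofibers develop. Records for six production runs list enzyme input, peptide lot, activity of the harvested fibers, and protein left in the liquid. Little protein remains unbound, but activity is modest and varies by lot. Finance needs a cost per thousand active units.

The forecast depends on recovery, which our order of mixing may be depressing. Lactase currently meets free peptide molecules, and these can be inhibitory even when mature fibers are benign. Powder that has partly assembled on the shelf would then look better. Averaging these runs could build an avoidable loss into the budget.

Evidence for this effect comes from RubisCO and a few related peptides, so we will compare lactase in plain buffer, fresh peptide solution and purified fibers, matching peptide concentrations.

If only the fresh solution inhibits, costing will use a revised process:

1. Briefly sonicate 2.5–5 mM peptide in enzyme-free buffer and hold it for three days at room temperature.
2. Remove leftover monomer by spinning for one hour at 400,000 g and 4 °C and replacing the liquid.
3. Bind lactase for 16–20 hours at 4 °C, then collect and resuspend the fibers.

Recovery equals total pellet activity divided by matched free-enzyme activity. Enzyme cost per thousand immobilized units equals the price of a thousand free units divided by recovery. Independent lots will supply the forecast range.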